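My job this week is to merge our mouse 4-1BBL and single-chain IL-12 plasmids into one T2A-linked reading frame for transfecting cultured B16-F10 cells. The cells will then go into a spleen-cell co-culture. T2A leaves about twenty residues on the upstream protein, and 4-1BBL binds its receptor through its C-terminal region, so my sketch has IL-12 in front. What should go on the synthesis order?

I need to reverse the sketch. It spares the ligand's C-terminus, but in cultured B16-F10 cells it leaves almost no surface 4-1BBL staining. IL-12 still comes out well, so testing only the medium would fool me.

I'll start with 4-1BBL, membrane anchor included, with no added signal peptide and no stop codon. T2A comes next, then IL-12 with its leading signal peptide and the final stop. I'll transfect it beside the two parent plasmids and an empty vector, matching total DNA. After 48 hours, I'll stain intact cells for flow cytometry and run an IL-12 ELISA.

My benchmate asks, "Are you sure swapping them will do the job?"

For expression of this pair in these cells, yes. The fraction of ligand-positive cells returns to about the two-plasmid level, and IL-12 is still secreted. It doesn't restore full co-culture activity, so I expect roughly sixfold less interferon-gamma than with two plasmids. That readout alone is no reason to reject it. I'm ordering the version with 4-1BBL in front.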